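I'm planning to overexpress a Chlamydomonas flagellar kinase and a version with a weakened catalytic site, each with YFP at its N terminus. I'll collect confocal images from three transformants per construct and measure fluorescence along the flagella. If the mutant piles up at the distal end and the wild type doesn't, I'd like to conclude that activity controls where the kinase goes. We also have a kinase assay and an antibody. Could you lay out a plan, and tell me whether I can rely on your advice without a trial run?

Add a second label before interpreting any pile-up. An overproduced mutant can localize differently with different tags while its wild type looks alike with each. Your transformants all carry YFP, so their agreement cannot test this.

1. Retag both proteins with an unrelated monomeric fluorescent protein, such as mCherry. Another GFP derivative is too close to YFP. Keep the promoter, linker, fusion position and strain unchanged.
2. Confirm that the retagged wild type is active.
3. Choose transformants with similar expression, using your antibody on a blot, and image all four constructs side by side.
4. Plot intensity from base to tip. Under each tag, ask whether mutant differs from wild type, judging base, shaft and tip separately.
5. If the pile-up appears with both tags, a quirk of one is unlikely. Trafficking is then worth investigating, although overproduction may still matter.
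6. If it disappears at similar expression, report it as tag-dependent, without assuming that mCherry is right. Try staining the untagged mutant at that expression level. Include cells lacking the antigen, since antibody background sometimes marks ciliary tips.

You can rely on the logic without a trial run. A shared tag cannot exclude a tag effect, the four-way comparison tests for one, and disagreement does not identify the faithful tag.

You cannot assume that your kinase will show the effect. The evidence is qualitative and comes from one N-terminally tagged Tetrahymena kinase mutant, so the comparison is your check for Chlamydomonas. The activity of the new fusion and the expression match also need measuring. Staining is only the first thing to try in a disagreement, and your antibody may not resolve it.

Order the two extra constructs now, and claim only the features that appear under both labels.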